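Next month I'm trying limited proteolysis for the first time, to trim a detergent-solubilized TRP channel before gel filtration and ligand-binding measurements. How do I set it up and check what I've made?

Start with a small trypsin titration to find a stable trimmed product. Use 10 µg of channel per tube at 0.5 to 1 mg/mL in its usual detergent buffer, around pH 7.5 to 8, without protease inhibitors. Try protease:channel weight ratios of 1:1000, 1:300, 1:100 and 1:30 on ice, sampling at 10, 30 and 90 minutes, with an untreated control. If little happens, move to room temperature. If you get a smear, try chymotrypsin or add a stabilizing ligand you can later remove.

Stop with 1 to 2 mM AEBSF plus excess soybean trypsin inhibitor before adding SDS, because unfolded channel is digested very quickly. Run SDS-PAGE without boiling, and choose a pattern that persists across neighboring conditions.

Scale up at identical concentrations, stop, and load straight onto Superose 6 in detergent. Look for a symmetrical peak at or slightly after the intact tetramer, with little in the void. Run its fractions on SDS and native gels, since a nicked channel can hold together without losing anything. Terminal tag blots show which ends have gone, and intact mass or N-terminal sequencing locates the cuts.

Finally, compare saturation binding with mock-treated channel, measuring nonspecific binding with excess competitor. Similar affinity and sites per tetramer indicate that the pocket survived. If either drops, digest less or add lipid during purification. If binding stays low, check the unfractionated digest and later fractions for bands missing from the peak, since a domain may have come away with little change in elution.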